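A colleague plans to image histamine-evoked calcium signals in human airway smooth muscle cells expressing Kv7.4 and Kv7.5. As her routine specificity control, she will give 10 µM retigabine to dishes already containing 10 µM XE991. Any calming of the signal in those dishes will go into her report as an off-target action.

This control cannot yet support that label. With these doses, cloned Kv7.4 stays mostly shut, but cloned Kv7.3/Kv7.5 is only partly inhibited, and retigabine raises its current beyond the untreated level with no other target involved. Reports from different groups also conflict, so she needs to test her airway cells directly.

She should record their Kv7 current at the relevant voltage in vehicle, in XE991 until stable, and after adding retigabine. I would approve pursuing an off-target action only if calcium responds while that current stays essentially blocked.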